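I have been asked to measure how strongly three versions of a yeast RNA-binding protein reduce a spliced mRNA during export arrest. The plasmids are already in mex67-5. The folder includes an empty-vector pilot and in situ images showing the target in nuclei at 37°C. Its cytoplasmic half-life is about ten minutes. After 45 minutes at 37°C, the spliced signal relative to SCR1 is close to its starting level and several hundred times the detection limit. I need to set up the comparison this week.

My first thought is whether there will be enough transcript left to repress. An export block can expose retained mRNA to the nuclear exosome, draining the empty-vector control until all the constructs look alike. When that happens, I would use mex67-5 rrp6Δ and harvest while the control is still strong.

Here, though, the control is already plentiful at 45 minutes. Could that just be leftover cytoplasmic RNA? The surviving fraction should be about 2^(−45/10), or 4%, and the images put the target in the nucleus. So I have abundant retained transcript and plenty of room to see a severalfold decrease. Deleting RRP6 is unnecessary.

I will use the existing strains, take a baseline at 25°C and harvest after 45 minutes at 37°C. I will measure spliced and unspliced RNA separately against SCR1, then calculate 1 − S(construct)/S(empty vector) from matched spliced values and compare it with baseline repression.

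Labs report mixed outcomes for retained transcripts, so I will check the vector signal in each run. The ordinary comparison can go ahead.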